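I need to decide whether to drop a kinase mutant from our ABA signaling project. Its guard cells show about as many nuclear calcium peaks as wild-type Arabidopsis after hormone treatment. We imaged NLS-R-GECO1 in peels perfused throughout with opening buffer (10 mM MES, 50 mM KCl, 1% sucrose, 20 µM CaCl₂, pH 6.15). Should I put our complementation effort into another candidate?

Dropping it now could discard a real signaling mutant. Even alongside 50 mM KCl, your 20 µM CaCl₂ can generate nuclear peaks in both genotypes, concealing a weak ABA response.

Repeat the experiment, opening stomata in the complete buffer but omitting CaCl₂ from both the five-minute baseline and the 45-minute ABA treatment. Because this remedy has not been widely tested, verify that vehicle controls stay quiet throughout and that wild type still responds. Then compare peak counts and areas under the normalized traces, and choose your candidate from those.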